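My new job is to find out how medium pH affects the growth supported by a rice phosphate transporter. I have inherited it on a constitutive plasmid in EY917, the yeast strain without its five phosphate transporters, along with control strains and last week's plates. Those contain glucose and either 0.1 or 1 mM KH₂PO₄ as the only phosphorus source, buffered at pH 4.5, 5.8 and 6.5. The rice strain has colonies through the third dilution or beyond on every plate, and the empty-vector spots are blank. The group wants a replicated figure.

Before ordering anything, I should decide whether the medium needs changing. This host can hide a weak transporter, because a protein that cannot cover the full phosphorus requirement may produce no visible growth. When that is a possibility, a parallel series containing 1 mM glycerol-3-phosphate provides enough basal growth for a small advantage to emerge.

But the rice protein already gives clear rescue on phosphate alone at every pH I need. I have no negative result to explain, so I'll keep the existing plate design.

First, I'll prepare phosphate-free yeast nitrogen base with ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose. I'll use last week's buffers and phosphate levels, add a zero-phosphate plate at each pH, and even out potassium with KCl. Galactose stays out so that the strain's inducible PHO84 stays off.

Next, I'll grow three independent transformants and the controls to an OD₆₀₀ of 1, using the same preculture conditions as before. After washing, they get four hours without phosphorus to draw down their reserves.

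Then I'll set each suspension to an OD₆₀₀ of 0.5, make tenfold dilutions and spot 5 µL of each. The empty-vector mutant, a known transporter and wild type with empty vector go on every plate. I'll incubate at 28°C and photograph daily for up to six days.

Finally, I'll record the last growing dilution and the colony size, comparing conditions on the same day. The wild type will show how much pH affects yeast growth generally, and the zero-phosphate plates will reveal any growth on stored phosphorus. I'll show one representative set beside the scores for all three transformants.

The legend will describe how complementation in yeast varies with pH. If the group later wants actual transport rates, I'll need radiolabeled phosphate uptake, because growth is only an indirect measure.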